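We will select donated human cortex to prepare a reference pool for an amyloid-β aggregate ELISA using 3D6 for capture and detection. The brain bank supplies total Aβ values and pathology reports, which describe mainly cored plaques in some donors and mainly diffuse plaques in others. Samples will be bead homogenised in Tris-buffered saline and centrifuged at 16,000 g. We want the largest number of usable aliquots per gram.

Selection will consider plaque compactness alongside spin force. Diffuse deposits probably disperse into this supernatant while cores pellet, so tissue with less total Aβ and fewer small oligomers could yield most. This expectation comes from limited mouse evidence and may fail in humans. We will therefore pilot both plaque types and rank donors by supernatant volume per gram times the dilution factor reaching target signal. A portion respun at 100,000 g, where rankings may reverse, will give the sedimentable share, 1 − C100/C16, from the two concentrations. Largely sedimentable extracts will be mixed during dispensing and not clarified further.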